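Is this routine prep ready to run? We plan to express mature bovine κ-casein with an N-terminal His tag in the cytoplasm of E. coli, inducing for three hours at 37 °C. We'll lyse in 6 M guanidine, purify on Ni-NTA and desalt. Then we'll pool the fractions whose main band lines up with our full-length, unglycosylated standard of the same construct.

Best answer: Most people will warn you about inclusion bodies, but your guanidine will dissolve those.

I paused instead at choosing fractions by mobility, which misleads whenever something else can land where the product is expected. In magnetic resonance spectra of mouse lumbar cord, the peak conventionally called myo-inositol is probably mostly glycine. For κ-casein secreted by yeast, the impostor is a clipped chain so slowed by O-linked mannose that it looks big enough to be whole. It can even bind nickel in guanidine after losing its tag.

To hide its lost length, though, the fragment needs sugars added in the secretory pathway. Your protein stays in a bacterial cytoplasm and gets none, so a substantially shortened chain will run ahead of your standard in plain view. Run the prep as written, and pool the fractions that match.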